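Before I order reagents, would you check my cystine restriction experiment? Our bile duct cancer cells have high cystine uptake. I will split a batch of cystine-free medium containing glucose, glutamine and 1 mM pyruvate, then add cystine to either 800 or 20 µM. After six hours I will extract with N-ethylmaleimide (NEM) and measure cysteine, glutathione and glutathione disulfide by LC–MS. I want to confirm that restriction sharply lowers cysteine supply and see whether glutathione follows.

The detail that matters is that pyruvate goes in before you split the batch, so both arms get the same amount.

I look for that because pyruvate binds cysteine in these cells, forming an adduct that NEM extraction depletes. When one arm gets more pyruvate, the Cys–NEM signal can stay level even though the adduct rises and free cysteine may have fallen. Such a design needs a parallel extract without NEM for the adduct and triose phosphates.

Yours has no such difference. You are asking for the direction of a large change in supply within one base medium, which NEM extraction handles well. It is also the right method for glutathione and its disulfide.

Extract both arms in 80% methanol containing 0.5 mM NEM and 2 mM ammonium formate at pH 7, and handle them identically. Measure Cys–NEM, the NEM derivative of glutathione, and the disulfide in that one extract. Go ahead as planned, and take a clear fall in Cys–NEM as a fall in chemically available cysteine.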